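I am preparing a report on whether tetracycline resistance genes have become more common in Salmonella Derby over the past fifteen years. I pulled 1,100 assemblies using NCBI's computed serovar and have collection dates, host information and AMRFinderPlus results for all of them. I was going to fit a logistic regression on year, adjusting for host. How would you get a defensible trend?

Retype every assembly with SeqSero2 before fitting the regression. Stored calls may not reproduce, and discrepancies can concentrate in one relative whose resistance and sampling years distort your trend. A few percent is plausible, but evidence is sparse, so count yours.

For each conflicting group, build a tree of the differing antigen's locus with confirmed references, and cluster allele profiles and gene content. Exclude groups when these support your retyping, even if SISTR's cgMLST label says Derby, as it only identifies the closest reference. Then fit your model with and without unresolved groups.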